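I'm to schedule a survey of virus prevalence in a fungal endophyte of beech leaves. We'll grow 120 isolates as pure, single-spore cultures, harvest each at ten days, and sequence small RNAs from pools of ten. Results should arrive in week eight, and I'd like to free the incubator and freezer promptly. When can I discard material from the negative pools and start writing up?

Stray viruses from leaf tissue are the obvious concern, but pure cultures dispose of that. More troubling is that I'd be discarding samples for lacking a secondary effect, which true positives needn't show. The copper pump ATP7A, for instance, can be plentiful in cells yet invisible by staining, because it must also be concentrated in one place.

My isolates must both harbour a virus and slice its RNA into fragments. Any that slice little would lower my estimate, and I'd have binned the evidence.

In field plants, deep libraries can appear virus-free when most contributors are RT-PCR positive, perhaps owing to feeble silencing. I only suspect this in my fungus, but a strong pool can't vouch for sensitivity in the rest. So nothing goes in week eight. I'll keep individual extracts and book time for RT-PCR of all twelve pools against every candidate, with sequenced products, which should expose any misses. Then I'll test each isolate in the RT-PCR-positive pools, and only discard material once I have those counts.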